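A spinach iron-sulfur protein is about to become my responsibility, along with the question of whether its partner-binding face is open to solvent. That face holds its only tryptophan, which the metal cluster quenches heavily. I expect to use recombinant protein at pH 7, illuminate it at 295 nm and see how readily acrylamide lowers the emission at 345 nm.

Before any titration, I must make a version without tryptophan and scan it beside the original and buffer, keeping concentration, pH and settings equal. In the BLUF domain of the bacterial light sensor AppA, substantial 345 nm emission remains after every tryptophan is replaced. Whether my spinach protein does likewise is an open question, but with so faint a tryptophan, even a little background would distort the quenching slope. Buffer alone cannot reveal it.

A negligible signal from the variant lets me titrate normally. Otherwise I will repurify it, and if the signal goes, give both proteins that treatment and compare again. If it stays, I will track the variant's emission and 295 nm absorbance across roughly pH 6 to 9, within its folded range. A reversible increase in both would suggest ionized tyrosine, so I would try a lower pH compatible with function and remeasure.

If background still matters, I will install 7-azatryptophan, using 310 nm excitation and 380 nm detection. Once labelled protein proves active and unlabelled protein shows no band there, I will titrate the labelled sample.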